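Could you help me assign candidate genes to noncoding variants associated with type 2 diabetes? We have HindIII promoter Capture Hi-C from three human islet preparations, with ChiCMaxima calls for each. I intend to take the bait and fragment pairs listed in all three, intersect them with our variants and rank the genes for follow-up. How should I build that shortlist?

Change the replicate filter first, or you will lose plausible genes. Sparse sampling shifts peaks several fragments even between good libraries. Exact agreement ranges from below 10% (ChiCMaxima) to roughly 50% (GOTHiC), and higher need not mean better.

For each bait, measure nearest-call distances between preparations. Set a tolerance from their distribution, usually 20 kb, and require support within it from all three. Intersect those regions with your variants, treating gene links as provisional because individual enhancers remain unresolved. Labs report mixed results, so verify that recovered calls lie on shared profile peaks.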